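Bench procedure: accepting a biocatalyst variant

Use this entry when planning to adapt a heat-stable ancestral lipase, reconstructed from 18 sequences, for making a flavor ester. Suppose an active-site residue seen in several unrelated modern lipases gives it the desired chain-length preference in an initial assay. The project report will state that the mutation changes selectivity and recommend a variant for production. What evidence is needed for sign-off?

The report claims only what the mutation does, so ordinary mutagenesis is enough.

1. Assay mutant and parent side by side, with replicates, because that comparison directly tests the claim.
2. Skip further reconstruction. In plant methyltransferases, a recurrent residue can reproduce an ancient shift yet leave its branch when more homologs are added. That matters when assigning a historical cause, whereas your lipase performs the same whenever the residue evolved.
3. If the selectivity change repeats under process conditions, report the mutation as sufficient and approve the variant.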